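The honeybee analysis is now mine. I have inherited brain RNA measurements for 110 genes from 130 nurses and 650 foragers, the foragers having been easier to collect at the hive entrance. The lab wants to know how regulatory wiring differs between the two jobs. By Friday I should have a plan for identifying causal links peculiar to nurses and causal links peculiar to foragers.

What would happen if the wiring were identical? The forager graph would probably still have more edges, because five times as many bees can reveal weaker effects. So subtracting one graph from the other won't do. I need edge frequencies across many refits, and the main decision is how many foragers go into each refit.

When I'm hunting forager links, the answer is 650. Using only 130 would look fair, but I would typically sacrifice more in true discoveries than I'd save in false ones. I'll resample each group with replacement at its original size and order edges by f(foragers, 650) − f(nurses), where f is the fraction of refits showing the edge.

When I'm hunting nurse links, the answer is 130. I'll keep the nurse bootstraps, draw fresh sets of 130 foragers without replacement, and order by f(nurses) − f(foragers, 130). Thinning the foragers takes nothing from my ability to see an edge in nurses, and it tends to reduce the deduction. AUROC should be at least comparable. Precision could go either way, so I'll keep the full-size version of this score as a rival.

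Then I need a test with known answers. I'll generate paired networks with plausible sparsity, effect sizes and noise distributions, and sample 650 and 130 artificial bees. For each list I'll examine AUROC and precision-recall area, scoring both bare connections and arrows. There I can compare PC with FGES, settle the rival nurse scores, and fix cutoffs by best F1.

My biggest worry is having barely more nurses than genes, which makes any ranking less reliable. Further collecting should therefore go to nurses. I also can't assume that advice based mainly on sparse linear Gaussian models transfers perfectly to brains, and it says nothing about hidden common causes or altered edge strengths. These scores only prioritize candidates, and a high-ranking forager link could still be weakly present in both groups.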